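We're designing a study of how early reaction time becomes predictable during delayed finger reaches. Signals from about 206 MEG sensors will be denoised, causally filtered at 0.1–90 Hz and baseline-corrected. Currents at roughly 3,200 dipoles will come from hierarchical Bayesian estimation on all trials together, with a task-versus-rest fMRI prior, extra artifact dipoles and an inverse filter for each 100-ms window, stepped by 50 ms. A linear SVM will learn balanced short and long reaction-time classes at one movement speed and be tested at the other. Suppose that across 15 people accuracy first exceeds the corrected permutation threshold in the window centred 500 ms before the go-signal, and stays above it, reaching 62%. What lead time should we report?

The main thing to check is whether activity after the go-signal could reach back into that window. A causal filter can only delay information, and each inverse filter is applied to its own 100 ms of data. Ordinary denoising or a pre-trial baseline will not shift movement signals backwards by half a second. The window itself does extend 50 ms beyond its centre, which matters for the wording.

Estimating currents from all trials lets the test data influence the inverse filters. However, that estimation never sees the reaction-time labels, and the fMRI prior only contrasts task with rest. These steps set spatial weights shared by both classes, so they have no plausible route to creating sustained 62% accuracy against a permutation threshold.

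Finally, the first significant window depends on sensitivity. With gradually rising accuracy, more participants or cleaner data could move the crossing earlier, possibly by several steps. That limits claims about when preparation begins, but leaves your observed prediction intact.

I would report a lead time of about 500 ms before the go-signal, with the window stated: "Reaction-time class was predictable across movement speeds from the window centred 500 ms before the go-signal (550 to 450 ms before it; 50-ms steps) onwards, with accuracy reaching 62%." All the data for that first prediction are recorded by 450 ms before the signal. Describe this as the earliest significant decoding in your group, since the underlying neural state may arise earlier.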